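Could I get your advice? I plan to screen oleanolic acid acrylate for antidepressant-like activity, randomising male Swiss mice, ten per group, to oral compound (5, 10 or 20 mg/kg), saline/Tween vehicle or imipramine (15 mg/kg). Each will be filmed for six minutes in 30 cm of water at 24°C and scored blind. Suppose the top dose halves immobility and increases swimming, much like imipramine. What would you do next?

Halving immobility is a substantial effect, and the imipramine response tells me the assay worked. What I need to consider is whether the compound simply makes mice move more, because stimulants also reduce immobility in the forced swim test, and blind scoring cannot separate the two.

How likely is that here? To account for such a large change, I would expect stimulation strong enough to show clearly as increased movement on dry land. Oleanolic acid is a bulky triterpenoid with no resemblance to the classical psychostimulants, and adding an acrylate gives me no particular reason to expect that behaviour. Increased swimming does not settle the question, but nothing described points to hyperactivity. I regard it as the less likely explanation, and one that is cheap to check.

I would therefore treat this as a positive screen for antidepressant-like activity at 20 mg/kg and run an open-field test next. I would use fresh mice with the same doses, vehicle, oral route and interval after dosing, measuring distance travelled over both the first six minutes and about half an hour. I expect little or no increase, which would support the swim result. Clear hyperactivity at the effective dose would instead leave that result ambiguous.

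If locomotion is unchanged, I would confirm the effect by tail suspension, then test repeated dosing in a chronic stress model with a less movement-dependent endpoint such as sucrose preference, including females. Mechanistic work can follow, since resembling imipramine in this test does not establish a shared target.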